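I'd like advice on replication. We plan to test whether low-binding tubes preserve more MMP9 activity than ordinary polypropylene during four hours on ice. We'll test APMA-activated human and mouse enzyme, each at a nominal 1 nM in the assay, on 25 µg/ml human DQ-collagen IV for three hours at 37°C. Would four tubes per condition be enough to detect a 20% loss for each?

That depends on the starting signal, and you're relying on one substrate to provide it for enzymes of two origins. What one species' enzyme digests, its counterpart may leave intact. Replication sharpens a measurement, but it can't reveal a fractional drop in a signal that was never there.

Your human samples should give a rising trace. Your mouse samples will probably match the blank in either tube, since active mouse MMP9 reportedly doesn't detectably digest human collagen IV at this concentration. The evidence is limited and the reason unknown. You could easily conclude that the tubes make no difference, or that both lose all the mouse enzyme.

So don't plan numbers as though the two enzymes behaved alike on this collagen. Move both to 25 µg/ml DQ-gelatin, read for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme. Check with a dilution series that a fall in enzyme produces a proportional fall in initial rate. Then pilot four independently prepared tubes per condition, subtract the no-enzyme slope, and use each species' tube-to-tube scatter to calculate how many you need for a 20% difference.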